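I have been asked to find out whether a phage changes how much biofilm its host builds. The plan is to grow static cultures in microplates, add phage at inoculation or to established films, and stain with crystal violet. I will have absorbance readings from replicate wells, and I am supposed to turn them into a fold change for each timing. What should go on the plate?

A fold change depends as much on its denominator as on the treatment. My instinct is to divide by heat-killed phage, but heated stock may itself increase biofilm, as it appears to with phage Thanatos during the first day of Shewanella oneidensis growth. A raised baseline would hide stimulation and exaggerate removal. It could even turn a real increase into an apparent decrease. Results differ between labs, so I need to check my own stock.

The essential thing, then, is to divide by wells given plain medium and count heated stock as a treatment of its own.

I will heat an aliquot at 75°C for 60 minutes, confirm that it forms no plaques, and dilute it exactly like the live stock. Each well gets 200 µL of culture at an OD600 of 0.15, plus 10 µL of live stock at my working dose (P), heated stock (H) or medium (U). Cell-free wells will be my blanks.

For formation, I will treat at inoculation and stain at 24 hours. For removal, I will treat 24-hour biofilms and stain a day later. Live phage can push biomass either way, so every strain and timing needs its own controls.

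I will run three independent experiments and calculate P/U and H/U from the blank-corrected means of each. H/U is the factor by which a heated baseline would have divided my answer. P/U describes the whole preparation, including host DNA, debris and spent medium, so I will add phage-free lysate wells if I want to credit infection.

Both ratios go in the report. If H/U stays close to one, either baseline will do. If it does not, I will show live phage against both and base my conclusion on plain medium.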